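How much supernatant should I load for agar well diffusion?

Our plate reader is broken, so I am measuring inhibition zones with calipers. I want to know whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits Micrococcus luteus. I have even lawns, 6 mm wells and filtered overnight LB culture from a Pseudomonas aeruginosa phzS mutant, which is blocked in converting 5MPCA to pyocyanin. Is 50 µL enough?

Best answer: Change your source before adjusting the volume. Despite the pathway block, that filtrate may contain almost no 5MPCA. An unbroken lawn could be a false negative, and a zone could reflect other secretions.

Use E. coli K-12 constitutively expressing phzA-G, phzM and phzS frameshifted at nucleotide 998 from a low- to medium-copy plasmid. Shake it overnight in LB at 30 °C. Keep antibiotic selection if Micrococcus tolerates it, since yield drops otherwise. Spin at 7,000 × g for five minutes and filter at 0.22 µm. Prepare empty-vector, precursor-only (phzA-G) and intact-pathway controls with equal antibiotic.

Experience differs between labs, so check both old and new filtrates by positive-mode LC-MS for m/z 239.0815, within 10 ppm.

Just before loading, add dithiothreitol to 5 mM in every filtrate to increase activity, having first titrated it alone on your lawn. Load twofold dilutions, starting undiluted, and incubate in air. Attribute clearing beyond the matched controls to the mixture of 5MPCA and its red derivatives.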